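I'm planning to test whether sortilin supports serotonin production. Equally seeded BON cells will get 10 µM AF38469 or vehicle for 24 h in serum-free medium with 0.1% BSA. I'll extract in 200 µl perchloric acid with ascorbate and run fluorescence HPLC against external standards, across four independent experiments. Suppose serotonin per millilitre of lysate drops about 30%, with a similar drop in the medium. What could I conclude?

Serotonin per millilitre of lysate is really serotonin per well, so the comparison assumes that equally seeded wells remain equal at harvest. Toxicity or slower growth would break that assumption, but the treated wells would need about 30% fewer cells to explain your result. Growth alone would require complete arrest while controls doubled roughly every two days, which is a lot to ask of slow-growing BON cells in serum-free medium. The medium also accumulates serotonin from the start, when cell numbers were equal, so gradual divergence should lower it less than the lysate. Killing would tend to spill stored serotonin into the medium. Neither fits similar falls in both compartments well, although protein measured in the acid pellet would cheaply confirm this.

The external standards don't experience extraction losses or the sample matrix. However, both groups have the same acid, antioxidant, volume and medium, so proportional losses should cancel in their ratio. The inhibitor is the one chemical difference, and after chromatographic separation it is unlikely to suppress serotonin fluorescence by 30% in two different matrices.

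What need not be equal is serotonin breakdown. Poorer vesicular storage could expose more to monoamine oxidase and lower both pools without changing synthesis. That affects the mechanism you assign, while leaving the decrease real. Measuring 5-HIAA would help, since it should rise with increased breakdown and tend to fall with reduced synthesis.

You could conclude that AF38469 lowers net serotonin production by about 30%, most likely through less serotonin per cell. The parallel fall in the medium argues against the cells simply releasing more. This supports a role for sortilin, with sortilin knockdown being the natural next step to confirm that one compound at 10 µM is acting through its intended target.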